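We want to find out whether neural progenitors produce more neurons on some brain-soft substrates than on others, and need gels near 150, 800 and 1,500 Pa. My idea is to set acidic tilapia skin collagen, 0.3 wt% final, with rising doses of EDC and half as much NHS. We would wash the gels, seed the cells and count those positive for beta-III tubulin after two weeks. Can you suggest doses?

Lower your NHS:EDC ratio to 0.1 first. At 0.5, stiffness covers less ground and tracks dose irregularly, so similar neuron counts could merely reflect similar gels. For your three targets, use 22, 50 and 100 mM EDC with 2.2, 5 and 10 mM NHS, all final. Don't try 10 mM EDC for extra softness, as that gel is unstable. Your batch won't necessarily land on these moduli, so measure washed triplicates by rheometry at 37 °C after 24 hours. Adjust the doses from those readings, then seed the progenitors on that series.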